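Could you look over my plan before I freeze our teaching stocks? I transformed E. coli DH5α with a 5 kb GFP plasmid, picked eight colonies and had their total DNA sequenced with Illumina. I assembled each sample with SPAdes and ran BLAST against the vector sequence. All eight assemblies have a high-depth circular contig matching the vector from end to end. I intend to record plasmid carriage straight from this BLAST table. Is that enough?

Yes, go ahead. An assembly search becomes unreliable when it finds nothing, because SPAdes can discard a complete plasmid from both its contigs and its graph while the evidence remains in the reads. A colony without a match would therefore need its reads examined before you called it plasmid-free.

You have a full-length, well-covered match in all eight assemblies, so the assembler clearly kept the plasmid and you have no negative to verify. Record all eight as carriers, note each contig's identity and length, and freeze the stocks.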